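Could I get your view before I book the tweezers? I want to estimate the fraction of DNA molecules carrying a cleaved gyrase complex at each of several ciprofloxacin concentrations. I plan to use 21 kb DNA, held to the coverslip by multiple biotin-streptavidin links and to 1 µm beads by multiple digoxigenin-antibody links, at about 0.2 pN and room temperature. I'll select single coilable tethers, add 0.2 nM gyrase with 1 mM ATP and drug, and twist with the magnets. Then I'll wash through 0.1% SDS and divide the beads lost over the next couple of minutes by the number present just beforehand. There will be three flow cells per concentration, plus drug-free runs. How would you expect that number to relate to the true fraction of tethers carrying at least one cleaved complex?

Bead loss reports cleavage because SDS denatures the gyrase bridging the two cut ends, and the four-base overhangs cannot hold them together. One double-strand cleaved complex is enough to release a bead, so the readout matches the quantity sought.

The main competing route is detergent or flow detaching an intact tether. However, biotin-bound streptavidin is very resistant to 0.1% SDS at room temperature. The antibody end is weaker, but release requires all its links to fail, and a couple of minutes at about 0.2 pN is a mild challenge. Detachment would have to remove a large share of beads to obscure the response, and a small background is more likely.

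The drug-free runs measure that background, provided it is the same with drug present. They share the attachments, detergent and flow, and ciprofloxacin has no evident reason to weaken either linkage. Active gyrase may leave the control DNA more supercoiled, but that should matter little to multivalent anchors. One difference could cause undercounting: complexes might reseal as the drug washes away. The SDS arrives with that same wash and traps them quickly, so this should be minor unless a drug-free rinse comes first.

The measured fraction should therefore track the true fraction closely, sitting slightly above it, most noticeably at low drug concentrations. With observed loss L and drug-free loss b, the drug-induced fraction is approximately (L − b)/(1 − b), which also removes the few complexes gyrase forms unaided. The plan is reasonable to book as described.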